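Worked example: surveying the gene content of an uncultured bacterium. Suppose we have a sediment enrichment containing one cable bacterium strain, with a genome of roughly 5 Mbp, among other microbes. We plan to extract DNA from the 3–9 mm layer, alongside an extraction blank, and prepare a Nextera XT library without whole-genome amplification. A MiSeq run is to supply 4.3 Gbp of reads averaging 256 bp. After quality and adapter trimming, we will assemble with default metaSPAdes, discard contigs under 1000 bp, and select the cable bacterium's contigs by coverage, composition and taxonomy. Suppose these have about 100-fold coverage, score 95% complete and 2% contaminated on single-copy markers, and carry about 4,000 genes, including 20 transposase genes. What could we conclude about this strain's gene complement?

A short-read assembler reconstructs a genome from overlapping sequence, and it can place a repeat only when reads or read pairs span it. Our reads average 256 bp, whereas an insertion sequence carrying a transposase is typically about 1–2 kb long. Near-identical copies therefore collapse into one sequence, and the assembly breaks at their edges. Some of these pieces will fall below our 1000 bp cutoff. Others will survive but be left out of the bin, because a collapsed ten-copy element has roughly 1000-fold coverage instead of 100-fold, and often an atypical composition too.

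The quality scores cannot reveal this loss. They rely on conserved single-copy genes, which are just the sort that assemble and bin well. A score of 95% means that we recovered about 95% of those markers, and it is compatible with losing most copies of a repeated gene. More depth would not help, since the limit is read length.

We can conclude that we have a good, largely clean catalogue of the strain's single-copy genes. About 4,000 genes is plausible for 5 Mbp, and we can use them to describe its likely metabolism. The apparent absence of a whole pathway whose genes are scattered around the genome would be reasonably informative, although any one missing gene could lie in a gap.

We cannot conclude that the strain has only 20 transposase genes, or that it is poor in mobile elements. That count is best treated as a minimum, and the true number could be several times higher. Ribosomal RNA operons and recent gene duplications may be undercounted too, and plasmids may be missed.

To estimate the shortfall, we would map the reads back, compare depth over transposases with single-copy depth, and inspect the assembly graph for repeats joined to our contigs. Establishing exact copy numbers and positions would require long reads.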